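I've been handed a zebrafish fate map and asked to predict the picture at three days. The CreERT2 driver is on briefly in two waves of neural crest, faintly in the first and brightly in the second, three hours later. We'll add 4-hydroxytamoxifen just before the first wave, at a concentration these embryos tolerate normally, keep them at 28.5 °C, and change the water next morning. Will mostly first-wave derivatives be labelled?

Toxicity is the obvious worry, but we're using a tolerated concentration.

What catches my eye is that two unequal responders share a single exposure. Being first in line counts for little if the trigger is still around when cells with more of the responding machinery arrive.

Our bath spans both waves, and the second presumably makes more recombinase. I therefore suspect we'll see both labelled, the second more completely, and could mistake its derivatives for early ones. In mouse T-CreERT2 embryos the later cohort wins about threefold, probably for this reason, but I can't carry that number over to fish.

I need to account for driver strength as well as the time of addition. An earlier pulse left to fade might yield only scattered cells, and I can't assume that a rinse ends Cre activity promptly. I'll stain treated embryos from both stages together for the oestrogen receptor domain and compare nuclei at identical settings. Then I'll split a stage-matched clutch, start the drug at hourly intervals, and measure the labelled fraction of each derivative within each larva. I'll assign to the first wave those tissues whose label disappears soonest as the start moves later.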